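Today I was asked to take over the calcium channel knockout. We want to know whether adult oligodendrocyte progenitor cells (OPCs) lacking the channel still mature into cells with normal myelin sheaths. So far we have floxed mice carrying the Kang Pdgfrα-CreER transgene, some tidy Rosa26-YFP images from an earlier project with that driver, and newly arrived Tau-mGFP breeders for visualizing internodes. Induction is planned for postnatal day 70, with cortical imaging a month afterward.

Those tidy images only vouch for Kang with Rosa26-YFP. With Tau-mGFP, the same driver can fill cortex and white matter with GFP, leaving me no separate cells to trace. Dropping to one tamoxifen dose or collecting at a week is unlikely to rescue it. The cause is unknown and the evidence is narrow, but I would rather not stake months of breeding on that cross.

I will request Rivers Pdgfrα-CreERT2 and check its provenance, since the names are so alike. Before expanding, I want distinct lineage cells in GFP and PDGFRα stains at days 7 and 30, with vehicle and Cre-negative animals beside them.

Some green cells will still be OPCs, recognizable by PDGFRα. I will call the others premyelinating or myelinating according to whether they bear internodes, once I know OPC labeling matches across genotypes.

Rivers reaches only around half of OPCs, so I must measure channel loss independently, and a real defect could look small. My existing Kang mice, kept free of Tau-mGFP, will provide confirmation through EdU labeling and counts of EdU-positive, CC1-positive cells.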